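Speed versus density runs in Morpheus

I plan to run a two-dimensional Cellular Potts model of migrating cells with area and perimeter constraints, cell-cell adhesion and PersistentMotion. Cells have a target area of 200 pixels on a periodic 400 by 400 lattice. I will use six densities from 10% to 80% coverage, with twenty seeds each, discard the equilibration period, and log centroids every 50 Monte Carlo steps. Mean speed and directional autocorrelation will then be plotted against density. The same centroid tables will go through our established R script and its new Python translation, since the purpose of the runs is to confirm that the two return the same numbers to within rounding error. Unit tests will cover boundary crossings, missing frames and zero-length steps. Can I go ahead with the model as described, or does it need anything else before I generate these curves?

Both scripts will read the same centroid tables, so any quirk of the simulation reaches them equally. Adhesion may produce clusters that slow cells even at low coverage, and sampling every 50 Monte Carlo steps will miss some of each cell's path. Those effects would matter if you were interpreting the curves biologically, but they cannot make two equivalent calculations disagree.

What could mislead you is agreement on data that never exercise the places where the translation differs. The periodic lattice makes a wrapped coordinate jump by nearly 400 pixels, and the scripts could unwrap that differently. A stationary cell has no direction, so normalizing its step gives an undefined value, which R and Python libraries may drop or propagate differently. A missing frame can shift a lag or change the time used to calculate speed. The simulations might produce some of these only rarely, but your unit tests cover all three directly.

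The remaining likely translation errors, such as an index off by one or averaging over the wrong grouping, should show up in ordinary tracks. Your densities give about 80 to 640 cells per run, and 120 runs should supply plenty of variety, from fairly free, persistent movement to crowded jostling. Since you are comparing the numbers to within rounding error, even a discrepancy too small to see on a plot will be detectable. A mistake shared by both scripts would pass, but your claim is only that the Python version reproduces the established one.

I am confident the model is adequate for that purpose. Go ahead as described.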